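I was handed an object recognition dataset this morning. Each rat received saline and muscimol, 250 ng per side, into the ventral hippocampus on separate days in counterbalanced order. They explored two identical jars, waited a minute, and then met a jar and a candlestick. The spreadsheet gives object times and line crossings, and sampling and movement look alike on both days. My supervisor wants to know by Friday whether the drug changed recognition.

Ordinarily I would compare discrimination indices, which has the flaw that a rat can score badly without having forgotten anything. That would worry me with ventral picrotoxin. At a nominally subconvulsive 150 ng per side, or even 100 ng, it can give most rats seizure signs and cut their sampling without any added stress. Those would be my leading explanations for a deficit.

These animals got muscimol, though. It activates GABA-A receptors and quiets the tissue, so the disinhibition behind those seizures is absent. Higher doses can disturb behavior generally, but sampling and crossings match here. The ordinary analysis will do.

I will calculate (novel − familiar)/(novel + familiar) for each session, applying the usual minimum of 5 seconds of exploration per phase. Then I will run a paired comparison and test the treatment-by-object interaction on raw times.

My conclusion will cover the ventral site only, because silencing the dorsal hippocampus can impair recognition even after one minute. Published findings are mixed, so I will check our own confidence interval before calling performance spared or impaired.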